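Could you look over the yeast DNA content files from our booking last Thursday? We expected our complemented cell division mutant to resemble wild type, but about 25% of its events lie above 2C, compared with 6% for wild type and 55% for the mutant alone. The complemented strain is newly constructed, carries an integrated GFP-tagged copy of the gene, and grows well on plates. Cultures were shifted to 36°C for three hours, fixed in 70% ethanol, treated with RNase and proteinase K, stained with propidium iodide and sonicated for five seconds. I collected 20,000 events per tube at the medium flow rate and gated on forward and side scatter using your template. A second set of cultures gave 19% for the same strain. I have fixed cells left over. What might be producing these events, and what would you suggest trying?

My best bet, going on your numbers without having seen the files, is that the GFP fusion complements only partly at 36°C, leaving cells attached after division. Good growth on plates can hide this. Ordinary clumping after such brief sonication comes next, followed by a diploidized transformant.

I would start with your leftover cells:

- Examine about 200 per strain under the microscope. Chains joined at the necks indicate a division defect, while random clusters suggest clumping.
- Sonicate all three strains for three 5 second pulses and rerun at low flow. A fall to wild type levels points to loosely attached cells.
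- If chains persist, digest an aliquot briefly with Zymolyase. Cells that come apart had a separation defect, whereas those still joined probably failed cytokinesis.

In the existing files, plot PI area against width and compare results with and without the scatter gate. Be careful with singlet gating, as it can remove the phenotype itself. A missing 1C peak with clear 2C and 4C peaks suggests diploidy, in which case pick another transformant.

If the defect holds up, compare two independent integrants with an untagged complemented strain at 25°C and 36°C. Full rescue by only the untagged gene would call for a longer linker or moving GFP to the other end.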